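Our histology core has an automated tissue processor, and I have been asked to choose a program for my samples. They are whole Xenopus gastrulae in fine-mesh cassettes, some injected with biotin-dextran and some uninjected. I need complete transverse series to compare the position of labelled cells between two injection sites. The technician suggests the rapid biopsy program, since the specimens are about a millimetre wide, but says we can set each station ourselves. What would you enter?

A rapid run could give you sections with a tidy rim and a missing middle, and you might then conclude that neither injection labelled deep cells. Biopsy programs keep xylene brief because the samples are small and can turn brittle. Yolk-rich Xenopus embryos, however, reportedly section better after overnight clearing. The likely reason, though it is untested, is that alcohol lingers in the yolk and hinders wax entry. Putting the embryos in a machine does not change their yolk.

Ask for a custom program.

1. Before loading, fix for a minimum of one hour in MEMFA and hold for 24 hours in 70% ethanol.
2. Set absolute ethanol to one hour and absolute isopropanol to one hour.
3. **Set pure xylene to a total of 12–16 hours**, with ambient temperature as your default. This setting matters most.
4. Set paraffin to a total of one hour at 65°C.
5. Embed promptly and cut at 8–10 μm.

For example, a 4 pm start with 14 hours of xylene finishes at about 9 am. Be there to unload, because processors commonly hold cassettes in hot wax, and the benefit is not established for longer infiltration. Also check that the overnight wait really happens in xylene, since a delayed start usually holds samples in the first reagent.

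To reveal the tracer, give slides two minutes each in xylene, absolute ethanol and 70% ethanol, and rinse in pH 7.5 Tris-buffered saline. Apply 1:5,000 streptavidin–alkaline phosphatase overnight at room temperature. After washing and equilibrating in phosphatase reaction buffer at pH 9.5, develop overnight in 10% BM purple, protected from light at 4°C.

The timing comes from qualitative experience and has not been optimised for your instrument. Send uninjected embryos through first and examine the vegetal yolk and blastocoel roof. For tuning, divide a clutch between programs differing only in xylene time, and score the fraction of undamaged sections per embryo.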